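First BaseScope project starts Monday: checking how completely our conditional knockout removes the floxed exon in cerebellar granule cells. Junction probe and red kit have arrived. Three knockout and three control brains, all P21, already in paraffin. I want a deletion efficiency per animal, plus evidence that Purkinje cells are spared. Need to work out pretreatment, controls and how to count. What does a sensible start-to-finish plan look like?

I would measure dots per granule cell relative to controls. A junction probe leaves many normal cells blank, so counting negative cells overstates deletion.

- Confirm the target first. A junction involving the floxed exon disappears with deletion, which this plan assumes. A probe for the newly created junction shows recombination, but you would need the intact junction probe for efficiency.
- Cut 5 µm sagittal vermis sections onto Superfrost Plus, pairing a knockout and control on each slide. Use BaseScope Ppib and dapB controls with one ZZ pair, matching your probe's sensitivity.
- Pilot on control tissue. Bake for an hour at 60 °C, dewax, give 10 minutes of peroxide and 15 of retrieval, then compare 15 and 30 minutes of the kit's protease at 40 °C. Choose the best granule cell signal with intact nuclei and clean dapB.
- Counterstain the pilot with 25% Gill's for 30 seconds, dry and use VectaMount. Alcohol dissolves the product. Packed granule cell nuclei may hide dots, so view the same fields in the Cy3 or Texas Red channel, where Fast Red fluoresces. If extra dots appear and dapB stays clean at the same exposure, count in fluorescence, using DAPI and aqueous mountant. If you only have brightfield, keep the counterstain faint.
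- Run three spaced sections per animal together, plus both control probes for every brain.
- Count blind in matched lobules, since Cre activity can vary regionally. Take 40x z-stacks covering about 2,000 granule cells per animal, using dots per nuclear area if segmentation fails. Score 50 to 100 Purkinje cells by size and position.

Subtract dapB background, then calculate efficiency as 100 × (1 − knockout density / mean control density). Show all three values and describe them as loss of intact transcript. If control signal is barely above background, or you need allele deletion itself, use genomic qPCR on microdissected granular layer.

For sparing, show Purkinje dots per soma for each animal and the knockout to control ratio with its confidence interval. A positive Purkinje cell beside depleted granule cells makes the ideal figure and doubles as an internal control.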